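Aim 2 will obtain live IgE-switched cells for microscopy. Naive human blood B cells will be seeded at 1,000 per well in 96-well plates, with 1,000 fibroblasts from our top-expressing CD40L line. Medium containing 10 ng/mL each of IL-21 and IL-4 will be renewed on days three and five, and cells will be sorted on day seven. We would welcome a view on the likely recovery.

With so few starting cells and two feeds, nutrient exhaustion is unlikely to be limiting. My concern is that the design demands maximal proliferation and a change of cell state at the same time. Cues for two such tasks can work against each other, so that strengthening one leaves fewer cells to complete the other.

CD40L supplies the proliferative drive here, and IL-4 directs the switch. In the presence of IL-21, IL-4 can cost viability and yield at a tenth of the proposed dose, and high-expressing feeders aggravate this while also delaying IgE secretion. A conflict between cycling and repairing switch-related DNA breaks has been suggested, but not tested. I would expect a thin day-seven harvest, which could easily be mistaken for a need for still more IL-4.

If numbers alone were wanted, I would delete IL-4. As this aim needs IgE, move to a low-expressing line and raise the feeders to about 4,000 per well. Feeder number and expression per cell are different variables, and that increase in weak feeders can roughly double their yield. Give IL-4 only at seeding, titrating upward from about 0.1 ng/mL, and replenish just IL-21 at the feeds. These changes should improve first-week survival and expansion. Because "high" and "low" are relative and few clones have been examined, compare your own lines, and choose the condition that gives the most live IgE-switched cells on day seven.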